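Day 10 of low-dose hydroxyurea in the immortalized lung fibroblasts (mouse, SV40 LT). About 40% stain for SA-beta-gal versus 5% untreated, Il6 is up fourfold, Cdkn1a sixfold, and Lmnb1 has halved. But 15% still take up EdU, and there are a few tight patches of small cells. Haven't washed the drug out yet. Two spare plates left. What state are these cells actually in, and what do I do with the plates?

You most likely have a mixed culture, with many cells in a senescence-like arrest and a minority still cycling. The tight patches are probably clones that tolerate hydroxyurea. You can't call the rest senescent yet, because ongoing replication stress can produce those markers reversibly. The 15% EdU may also include cells crawling through S phase or endoreduplicating, which large T encourages.

Use one plate for washout. Rinse three times, add drug-free medium, and feed every two to three days for seven to ten days. Mark the patches and several areas of flat cells on the underside, and photograph them every other day. Finish with a 24-hour EdU label and SA-beta-gal, scoring patches and flat cells separately. Flat cells that stay EdU negative support senescence, while widespread division means the arrest was reversible. Stop early if the patches threaten to take over.

Harvest the second plate now, taking part for RNA and DNA content, and replating the rest sparsely without drug, alongside untreated cells, for a colony assay at 500 to 1,000 cells per well of a six-well plate. That estimates how many can recover, which bulk qPCR would hide. Large T only restrains p53, but low-dose hydroxyurea may or may not overcome that, so check Mdm2 and Gdf15 in the RNA to help judge whether the Cdkn1a rise reflects p53 activity.

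If escape is substantial and you need a uniform population, try 10 to 20 Gy irradiation next time, or use primary lung fibroblasts.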